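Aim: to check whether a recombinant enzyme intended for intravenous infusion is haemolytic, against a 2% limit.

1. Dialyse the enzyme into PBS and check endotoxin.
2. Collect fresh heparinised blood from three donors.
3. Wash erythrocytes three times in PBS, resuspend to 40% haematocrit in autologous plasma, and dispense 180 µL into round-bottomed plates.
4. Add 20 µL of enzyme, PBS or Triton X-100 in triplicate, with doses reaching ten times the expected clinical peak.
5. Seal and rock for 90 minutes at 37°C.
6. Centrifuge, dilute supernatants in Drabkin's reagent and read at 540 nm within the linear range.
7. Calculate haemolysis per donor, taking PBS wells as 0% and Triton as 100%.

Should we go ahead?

We want these wells to resemble what red cells will meet during an infusion, so the suspending medium comes first. Washed cells in buffer alone could mislead us, because plasma can protect membranes or supply cofactors and substrates that an enzyme needs to cause damage. Here the cells return to autologous plasma, at a final haematocrit of 36%, which largely answers that concern. Heparin also leaves calcium and magnesium available. It can dampen complement and bind some proteins, but nothing stated suggests that either matters for this enzyme.

Could handling create a false signal? Dialysis into PBS matches the sample to its blank and limits osmotic effects, and endotoxin is checked. Sealing prevents evaporation, rocking limits settling, and each donor's PBS wells capture both plasma colour and background lysis. Ninety minutes at up to ten times the clinical peak is a reasonable challenge for acute haemolysis.

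Then we have the readout. An enzyme that oxidised haemoglobin could distort a direct colour reading, but Drabkin's reagent converts the main forms to one absorbing species. As a rough estimate, full lysis gives 120 g/L haemoglobin, so 2% represents 2.4 g/L of well contents, which is comfortably measurable. Dilution into the linear range prevents a saturated Triton reading from inflating the percentages.

One subtlety is that intact cells occupy volume, so haemoglobin from slight lysis is concentrated in less liquid than in the Triton wells. That could overstate low haemolysis by roughly half as much again. It errs towards caution against a safety limit and would not turn a failure into a pass.

I would go ahead as planned. I am fairly confident that the risk of missing acute, direct haemolysis above 2% at these doses is low.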